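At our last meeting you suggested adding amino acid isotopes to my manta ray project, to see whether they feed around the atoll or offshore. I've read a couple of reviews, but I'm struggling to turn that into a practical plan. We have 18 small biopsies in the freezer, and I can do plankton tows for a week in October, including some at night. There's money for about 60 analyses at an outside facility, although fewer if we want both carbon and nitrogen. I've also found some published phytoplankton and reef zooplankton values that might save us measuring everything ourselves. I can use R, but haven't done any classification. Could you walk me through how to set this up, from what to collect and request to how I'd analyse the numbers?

I'd start with essential amino acid δ13C, which tracks the producers supporting the diet. Run all 18 mantas, 15 atoll and 15 offshore zooplankton samples, and keep 12 analyses for replicates and follow-up. Price nitrogen too: adding Phe and Lys δ15N can sharpen habitat separation enough to justify fewer samples, though alone it can confuse reef with deep feeding. Nitrogen also gives trophic position.

Tow at about five stations per habitat on three dates, including night tows in both, since reef zooplankton emerge and deep animals rise after dark. Use the same mesh throughout, around 200 µm, keep a consistent size fraction, remove debris and freeze without preservative.

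Send the facility your biopsy weights and tissue types first. A few milligrams dry is usually enough, ideally muscle. Request Ile, Leu, Lys, Phe, Thr and Val, corrected for derivatisation, plus bulk δ13C and δ15N if material allows. Check that both the facility and the published datasets report Ile. Without it, diatoms and prasinophytes can overlap, hiding a possible contrast between reef and offshore food. If it's missing, cross-validate the phytoplankton on the shared amino acids and pool groups that merge. Use published values only as context, since laboratory and regional offsets can mimic habitat differences.

In R, plot the measured values, then subtract each sample's mean δ13C across the six amino acids and run a PCA. Fit MASS::lda to the plankton, dropping one centred variable because it is redundant and adding any Phe and Lys δ15N, and validate by leaving out whole stations. If the habitats separate, check that the mantas fall near or between them, then estimate proportions with MixSIAR. If they overlap, try uncentred values, since similar phytoplankton can differ in baseline. Manta tissue integrates months or more, so October plankton only approximates their food.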